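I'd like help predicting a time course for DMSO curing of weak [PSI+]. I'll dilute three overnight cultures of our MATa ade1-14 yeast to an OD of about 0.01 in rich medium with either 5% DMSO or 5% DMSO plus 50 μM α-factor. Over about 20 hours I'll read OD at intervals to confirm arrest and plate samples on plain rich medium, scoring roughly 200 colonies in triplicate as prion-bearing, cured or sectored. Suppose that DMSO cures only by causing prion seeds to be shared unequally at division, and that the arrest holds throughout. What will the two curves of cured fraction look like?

I'll start with what these measurements assume. Colony scoring was built around ordinary budding cells, and it relies on each plated cell growing into a colony that reflects whether it held seeds. Here the cells are plated without DMSO or pheromone, so the arrested ones resume dividing after the cause of unequal sharing has been removed. They should still hold seeds and give prion-bearing colonies. Long arrest may reduce plating efficiency, but death would have to strongly favour the survival of rare prion-free cells to imitate curing.

Could α-factor itself cause loss? It would have to eliminate essentially every seed in a nondividing cell, or seriously disrupt inheritance on recovery. It arrests cells in G1 while protein synthesis and chaperone activity continue, so seeds should persist without being diluted by division. I see no good reason to expect an effect approaching that of many generations in DMSO.

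I also notice that OD tracks cell number only when cell size stays roughly constant. Arrested cells lack that property, because they keep growing into large shmoos. Their OD could rise severalfold during a perfectly good arrest, so I would check budding and cell counts before reading a rise as escape. That affects the arrest check, but leaves the predicted cured fraction unchanged.

I expect both curves to begin at the same near-zero background. With DMSO alone, the cured fraction should rise after a lag, as cells leave stationary phase and successive unequal divisions produce seedless offspring. Some sectored colonies may arise from cells with very few seeds or from mixed mother and bud pairs, and the rise will slow if the culture nears saturation. With DMSO plus α-factor, the curve should stay essentially flat for all 20 hours, with at most a small early increase from cells finishing a division already under way.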